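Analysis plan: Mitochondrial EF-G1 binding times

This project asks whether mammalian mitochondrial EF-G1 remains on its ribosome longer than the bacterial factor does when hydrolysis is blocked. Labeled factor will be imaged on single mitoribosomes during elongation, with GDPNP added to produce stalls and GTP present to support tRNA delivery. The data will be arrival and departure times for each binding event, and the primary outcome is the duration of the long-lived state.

One mixture cannot establish an intrinsic duration. Bacterial EF-G apparently exchanges GDPNP for GTP without dissociating, so its stalls lengthen severalfold as analog outcompetes GTP. Whether EF-G1 does so needs testing. For both factors, we will use three matched analog:GTP ratios and an analog-free control, with total nucleotide unchanged. Independent two-exponential fits, corrected for photobleaching, will give each condition's slow fraction and lifetime. An increase in fraction alone will be read as consistent with an intrinsic lifetime. If lifetime also increases, we will infer exchange and compare the factors ratio by ratio.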